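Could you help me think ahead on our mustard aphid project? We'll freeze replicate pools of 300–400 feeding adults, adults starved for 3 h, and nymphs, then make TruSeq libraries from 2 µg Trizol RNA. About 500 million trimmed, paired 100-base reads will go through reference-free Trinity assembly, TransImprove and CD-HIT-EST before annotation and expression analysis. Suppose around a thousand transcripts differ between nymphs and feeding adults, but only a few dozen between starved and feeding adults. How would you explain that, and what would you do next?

I start with the size of each biological contrast. Nymphs and adults differ in growth, moulting, cuticle production and embryo load, whereas three hours without sap is a brief interruption.

Could the assembly hide a starvation response? Trinity may fragment rare transcripts, and refinement and clustering may discard some or merge paralogues. But 500 million reads is ample, and both contrasts use the same assembly. Losses would have to fall overwhelmingly on starvation genes to explain this gap, which seems unlikely if all groups contribute reads.

I also wonder about handling. Brushing aphids off a leaf stops feeding, so controls left in a tube for an hour would begin to resemble starved animals. Freezing small batches within minutes makes that negligible. Freezing and Trizol then halt transcription alike in all groups, although grinding whole bodies dilutes gut and salivary responses with RNA from other tissues and embryos.

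I would take the result at face value: development changes whole-body expression far more than a short fast does. Next I would check assembly completeness and mapping rates, look for cuticle and hormone genes among the developmental hits, and validate selected starvation candidates by RT-qPCR in fresh pools. A 3, 6, 12 and 24 hour time course with refeeding, ideally including dissected guts and heads, would show how the response develops.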